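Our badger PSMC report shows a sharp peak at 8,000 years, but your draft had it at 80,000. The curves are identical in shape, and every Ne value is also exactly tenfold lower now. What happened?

Almost certainly, the report was scaled with a mutation rate ten times higher than the draft's. PSMC estimates the curve in scaled units, and both time and Ne are then calculated by dividing by the mutation rate. A tenfold higher rate therefore makes every date ten times younger and every Ne ten times smaller, with the same shape. Generation time alone can't explain it, because that moves only the dates.

I can't tell which version is right without the plotting settings, so I'd check these in order:

1. Compare -u in the two psmc_plot.pl commands. Look for a slipped exponent or an omitted flag. The default is 2.5e-8, so dropping an intended 2.5e-9, for example, would do exactly this.
2. If the rates match, compare the bin size, -s, which also divides both axes. It must match the value used in fq2psmcfa, normally 100. Input made with bins of 10 but plotted with the default 100 gives the same tenfold drop.
3. If the commands are lost, take theta from the last TR line of the .psmc file and calculate N0 as theta divided by (4 × mutation rate × bin size). Multiply that by the peak's lambda in the final RS lines and see which plot it matches.

Check the rate against its source as well, since -u must be per site per generation. A yearly rate needs multiplying by generation time first.

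You only need to replot, with no PSMC rerun, then update any text linking the peak to climate and put the scaling values in the legend. If 8,000 years proves correct, be cautious about that sharp peak, because PSMC resolves such recent times poorly. At either date, if it's a single step near the young end, see whether it survives all of -p "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6". Splitting the first window can create such spikes as well as remove them, so keep whichever pattern minimises them for each genome.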